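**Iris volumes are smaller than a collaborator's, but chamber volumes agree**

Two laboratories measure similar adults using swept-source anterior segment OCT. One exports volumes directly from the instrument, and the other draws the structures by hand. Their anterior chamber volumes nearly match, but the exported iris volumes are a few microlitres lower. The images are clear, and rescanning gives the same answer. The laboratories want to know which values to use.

A gap confined mainly to the iris points to automatic outlines that end too early. A scale error would affect the chamber as well. Pigment conceals the iris root, and the pupil margin is poorly distinguished from the lens, so software can drop 7-10% of the iris while enlarging the chamber by only about 1%. Rescanning reproduces the omission.

To confirm this, display the outlines over the images and see whether they reach the ciliary body junction. Extend them to it on every radial slice, because peripheral tissue carries the most weight. Next, complete the pupil margin and posterior pigment layer, reset the angle apex, and correct the lens surface. Obtain a second reading and use the recomputed volumes. The iris should grow while the chamber barely changes.

Where only exports survive, an addition of 3-3.5 µL gives an approximate iris volume. Support for that figure is limited to one CASIA SS-1000 software version in older, unoperated eyes without iridotrabecular contact. In other circumstances, derive an offset from scans measured both ways.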